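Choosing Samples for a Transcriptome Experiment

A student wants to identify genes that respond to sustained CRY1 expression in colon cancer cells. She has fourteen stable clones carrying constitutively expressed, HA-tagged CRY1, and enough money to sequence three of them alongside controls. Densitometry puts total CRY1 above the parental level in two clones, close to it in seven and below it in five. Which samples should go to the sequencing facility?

The gene list will only be useful if the sequenced clones have increased CRY1 activity, which densitometry cannot establish. By inhibiting CLOCK-BMAL1, CRY1 reduces expression of its own gene and of its stabilizing PER partners. A functional clone can consequently hold less total CRY1 than its parent despite abundant transgene mRNA. All fourteen remain candidates.

The student should retain every clone with a full-length HA band, including weak ones, and measure DBP mRNA against parental and empty-vector cells grown alike. She should calculate 2^(−ΔΔCt) with a nonglycolytic reference and look for reproducible repression beyond control variation. Reduced endogenous CRY1, PER1 and PER2, together with increased BMAL1, strengthen the case. For clones with little protein, she should also check total CRY1 mRNA for silencing and consider whether the tag hides the epitope.

She then sequences three independent clones that best fit this pattern, treating DBP as a selection marker and not as a discovery. How often total protein falls is unknown, so a low value neither qualifies nor excludes a clone.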